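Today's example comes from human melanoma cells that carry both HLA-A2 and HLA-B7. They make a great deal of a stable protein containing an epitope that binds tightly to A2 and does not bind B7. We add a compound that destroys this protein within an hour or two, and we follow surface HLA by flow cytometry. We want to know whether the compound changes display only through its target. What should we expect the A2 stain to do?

You might demand that it stay flat, since this is one epitope among thousands. But class I needs peptides to reach the surface, and they can be limiting. Destroying hours of accumulated protein can add complexes and lift total A2. So test specificity by staining B7 too, and give degrader and vehicle to matched antigen-free cells. If only A2 rises, and only with antigen present, that supports increased supply. Report A2 separately, because dividing by it would shrink the epitope's induction. The evidence comes from one mouse macrophage line, so check it in human cells.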